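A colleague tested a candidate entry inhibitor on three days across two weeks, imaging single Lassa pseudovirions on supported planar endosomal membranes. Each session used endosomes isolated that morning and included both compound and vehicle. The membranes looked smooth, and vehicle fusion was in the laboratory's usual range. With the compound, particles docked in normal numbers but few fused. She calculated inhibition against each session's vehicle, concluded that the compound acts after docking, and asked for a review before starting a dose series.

Her interpretation is sound, and she should proceed. Normal docking with little fusion can be misleading when endosomes have been stored at −80 °C, because thawed material may form malformed membranes that bind particles without supporting fusion. That is the reason to hold a stock at 4 °C when it must serve several days.

Here, however, the endosomes were used on the day of isolation. They were never stored, so neither freezing damage nor the loss that comes with days of refrigeration can explain the result. The smooth membranes and ordinary vehicle fusion agree with this.

The usual calculation therefore stands. Efficiency is the number fused divided by the number docked, and inhibition is 1 − (compound efficiency / vehicle efficiency) within each session. She can report the three values with their mean and spread, treating the separate isolations as biological replicates. No storage test or adjustment is needed. The dose series can follow the same procedure, with a vehicle control in each session as before.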